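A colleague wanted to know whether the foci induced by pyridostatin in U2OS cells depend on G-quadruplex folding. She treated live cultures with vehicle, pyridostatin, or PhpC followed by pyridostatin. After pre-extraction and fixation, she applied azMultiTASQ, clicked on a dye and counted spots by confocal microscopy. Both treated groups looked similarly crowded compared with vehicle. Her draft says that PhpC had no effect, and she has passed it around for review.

That conclusion needs a PhpC-only control. With this staining, PhpC itself can raise counts, perhaps 1.5-fold in nuclei and four- to fivefold in cytoplasm. Similar totals could therefore conceal a much smaller pyridostatin response on top of a higher baseline.

She should rerun vehicle (V), ligand (L), PhpC (P) and the combination (PL) together. Give 20 µM PhpC for one hour, then add pyridostatin, starting at 2 µM, for four more. Count nuclei and cytoplasm separately at fixed thresholds, excluding nucleoli.

From each independent experiment's means, calculate R = (PL/P)/(L/V), and test log R against zero across experiments. Suppression requires L/V clearly above one and R below one. Since a higher baseline shrinks ratios by itself, she should also confirm that PL − P is smaller than L − V and that crowding has not capped the counts.

The evidence for this behavior is noisy and comes from one laboratory, so she should report P/V to show what PhpC does in her own cells.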